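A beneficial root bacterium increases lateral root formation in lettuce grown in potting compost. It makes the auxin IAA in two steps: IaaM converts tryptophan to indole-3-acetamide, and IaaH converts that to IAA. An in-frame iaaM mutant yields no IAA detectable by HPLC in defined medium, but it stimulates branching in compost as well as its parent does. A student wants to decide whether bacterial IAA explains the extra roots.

The mutant still has IaaH, and it is living among organisms that may release that enzyme's substrate.

**1. Why does the HPLC result fail to exclude IAA?**

Defined medium supplies no indole-3-acetamide, whereas roots or compost microbes might. The mutant could therefore make IAA only in the pots. Even a regulatory mutant with blank culture extracts could retain enough IaaH to do so. So far, only iaaM has proved dispensable.

**2. Which experiments would decide the matter?**

Delete iaaH in frame in the same parent and compare all three strains in compost. Also culture each with and without a harmless dose of indole-3-acetamide, measuring IAA and root-branching activity. Include solvent and intermediate-only controls, since plants can convert this compound themselves.

**3. How should the outcomes be read?**

Outside supply is probable if only the iaaH mutant stimulates less branching and it alone makes no IAA when fed. Weaker branching with both mutants suggests internal synthesis, while no change suggests that bacterial IAA is dispensable here. Bypass is unproven in this system, so complement iaaH, compare colonization and measure both compounds around the roots.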